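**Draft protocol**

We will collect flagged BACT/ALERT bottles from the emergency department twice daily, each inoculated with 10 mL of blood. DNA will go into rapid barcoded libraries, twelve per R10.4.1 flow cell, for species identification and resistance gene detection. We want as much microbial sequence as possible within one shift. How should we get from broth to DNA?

**Comments**

Whatever fills this gap will feed a sensitive detector, so judge it by its residues as well as its yield. Leftovers from a helpful step can impair the following one. In an enzyme assay for blood glutathione, removing a protective reagent with chloroform lowers the readings, probably because some solvent stays behind.

Your tempting equivalent is host depletion. It can give impure DNA that rapidly kills pores, probably through carryover, leaving you without identifications. Culture has already reduced human sequence to roughly 30–40%, so perfect depletion would bring only about 1.6-fold more microbial data. I suggest this instead:

1. Take 1–1.5 mL of broth, with no preliminary spin, selective lysis or wash.
2. Follow the standard BiOstic Bacteremia protocol, including inhibitor removal.
3. Where A260/230 is below 2.2 or A260/280 below 1.8, clean with 1.8× AMPure XP beads. Exclude extracts that remain impure.
4. Barcode 200 ng per sample.
5. Discard human reads during analysis.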